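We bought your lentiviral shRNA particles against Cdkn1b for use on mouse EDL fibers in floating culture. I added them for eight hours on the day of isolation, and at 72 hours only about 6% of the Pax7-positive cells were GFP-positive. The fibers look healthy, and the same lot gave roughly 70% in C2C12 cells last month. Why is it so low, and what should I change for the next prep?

Most likely the virus went on too early. Freshly isolated satellite cells are still leaving quiescence and transduce poorly, and the basal lamina limits access. C2C12 cells have neither obstacle.

1. Add virus at about 24 hours, leave it overnight, and score 72 hours later. Run your original timing alongside.
2. Try your current dose and three and ten times more, in a small volume in horse serum-coated wells.
3. Test polybrene at 4 µg/mL on a few fibers first, watching for hypercontraction.
4. Use a fresh aliquot, retest it on C2C12, and stain with anti-GFP to catch dim cells.

If you need p27 down before the first division, transfect siRNA a few hours after isolation, since lentiviral knockdown will come too late.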